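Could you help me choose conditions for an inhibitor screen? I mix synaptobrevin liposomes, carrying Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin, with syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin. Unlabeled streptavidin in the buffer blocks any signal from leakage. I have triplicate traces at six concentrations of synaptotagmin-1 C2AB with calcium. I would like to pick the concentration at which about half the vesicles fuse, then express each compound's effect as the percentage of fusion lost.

First establish whether your amplitudes measure fusion. With C2AB, both signals can depend strongly on which population carries which probes, and neither triplicates nor external streptavidin reveals this.

Prepare a reversed pair, with the lipid dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin liposomes. Match size, lipid concentration, protein incorporation and probe spectra. Repeat the titration in both orientations across independent preparations.

If they agree, calibrate the signals and choose your concentration. Otherwise, neither curve nor their average locates half fusion, so report inhibition as signal lost in each orientation separately.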